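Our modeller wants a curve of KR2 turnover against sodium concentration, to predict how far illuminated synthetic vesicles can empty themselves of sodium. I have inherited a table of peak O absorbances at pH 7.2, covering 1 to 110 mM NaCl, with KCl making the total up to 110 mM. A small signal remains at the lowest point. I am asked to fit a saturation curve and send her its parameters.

Her prediction depends most on the bottom of the curve, which is exactly where potassium is highest. KR2 carries potassium weakly at around 100 mM, and that probably explains the last small signal, since 1 mM sodium alone yields hardly any O at this pH. If I count it as sodium turnover, her model could remove sodium during cycles that really move potassium.

First, I need the series repeated with non-transported N-methyl-D-glucamine (NMG) as the filler. The essential comparison is 110 mM sodium, 1 mM sodium with NMG, and 1 mM sodium with potassium, at one pH and ionic strength. I will assign the excess over NMG to potassium and verify it by titrating potassium at constant sodium. Subtracting one offset from the old table will not work, because potassium differs at every point.

Second, turnover needs an electrical basis. O height can change while transport does not, possibly because sodium-free O resembles the dark state. I will request whole-cell voltage clamp across intracellular sodium and potassium concentrations, with trafficking signals at both ends of KR2 if currents are poor. Each light-off decay gets two exponentials, with amplitudes A₁ and A₂, summarised as τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). I will fit the saturation curve to stationary current density in the NMG series, checking that τ falls as current rises.

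Third, missing O does not justify a proton term. That needs recordings at low sodium across internal pH 6 to 9, with an established proton pump for comparison. KR2's stationary current should be unaffected. Current lost in acidic baths without slowing may just reflect inactive pumps.

Fourth, I will relate the spectra to flash-induced currents under matching sodium and pH. Weighting components by charge, Aτ, matters because the slowest carries roughly half at high sodium.

I will tell her that laboratories disagree and that she should check the prediction in our vesicles. General salt effects, residual sodium at alkaline pH and very high-affinity proton transport are still uncertainties.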